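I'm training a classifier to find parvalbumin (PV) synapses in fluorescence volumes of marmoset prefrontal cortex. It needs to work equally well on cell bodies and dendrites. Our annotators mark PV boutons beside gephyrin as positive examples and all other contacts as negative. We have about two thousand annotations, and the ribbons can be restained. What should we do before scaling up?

Relabel first, because your negatives probably include real synapses, especially on cell bodies. Limited mouse evidence puts PV synapses without visible gephyrin at a fifth to a third on somata, versus a tenth on dendrites. Your classifier could learn that imbalance and still score well against your annotations.

Restain, marking positives wherever a PV bouton with VGAT faces GABA-A receptor α1 on the target cell. Then check these labels in marmoset against synapses found independently by electron microscopy, reporting somatic and dendritic false-negative rates separately.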